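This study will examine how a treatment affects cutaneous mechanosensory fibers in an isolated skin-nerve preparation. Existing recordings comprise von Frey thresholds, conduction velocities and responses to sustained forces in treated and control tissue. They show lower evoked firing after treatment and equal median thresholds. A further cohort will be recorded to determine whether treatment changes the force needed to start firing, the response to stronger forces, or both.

**Rationale.** The equal medians will not be treated as evidence of preserved threshold. Filament forces commonly increase 1.5- to 2.5-fold at each step, and rounding to those values, together with manual variability, favors a null result. An effect on threshold could thus be mistaken for a purely suprathreshold one.

**Primary measurement.** Threshold will be the measured force at the first evoked spike during a continuous ramp, delivered under feedback control to the receptive field's most sensitive site. Piloting will begin at 0 to 100 mN over 10 seconds, with the range adjusted and the rate reduced if firing starts almost immediately. Rate and tip will then be fixed for all groups. Readings will be verified against ramp rate × (spike latency − conduction delay). Nonresponding fibers will be retained as censored above the maximum.

**Firing.** Spikes will be counted during separate 10-second steps of 2 to 150 mN.

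**Decision rule.** The smallest meaningful threshold shift will be specified before recording. For each fiber class, we will estimate the treated-to-control ratio and its 95% confidence interval, allowing for censoring and clustering by animal. Threshold will be declared preserved only when the interval excludes that shift. An interval containing both no change and a meaningful change will be reported as inconclusive.

**Supporting analyses.** We will compare the proportions responding to the weakest steps, expecting a decline if threshold increases. Firing will also be plotted against force minus each fiber's threshold. Convergence will suggest a threshold explanation, and a persistently lower slope will suggest reduced gain.

**Earlier recordings.** Filament thresholds will not be pooled with ramp values, because contact area and loading rate differ. Their lowest effective steps will provide a rough check, but those recordings will be described as leaving threshold unresolved.

**Limitations.** Slow ramps may be unsuitable for velocity-dependent, rapidly adapting fibers. Greater ramp sensitivity has only indirect support, so new fibers will receive both tests. Any behavioral von Frey data will be analyzed as a separate outcome.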